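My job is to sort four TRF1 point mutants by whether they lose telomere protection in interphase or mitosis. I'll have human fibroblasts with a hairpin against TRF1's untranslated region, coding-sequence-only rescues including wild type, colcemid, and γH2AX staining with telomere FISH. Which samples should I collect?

The hairpin won't silence the rescues, since they lack its target.

It's tempting to let elapsed time separate the two sources of damage, but I'm mutating part of what may set the timing. A window that normally excludes a slow process stops excluding it once that process speeds up.

Foci after 2 h of colcemid count as inherited only because mitotic deprotection ordinarily needs about four hours. A single change in TRF2 can apparently shorten that wait. Whether its shelterin partner TRF1 can do so needs checking, or I might file a fast mitotic mutant under interphase.

For every allele, then, I'll score 45 untreated interphase nuclei, 15 spreads after 2 h of 100 ng/mL colcemid and 30 after 24 h, in three biological replicates. I'll include control and vector-only lines, since losing TRF1 function can lower 24 h counts, and a TRF2 knockdown to prove that I can detect nuclear foci, since TRF1 knockdown may not raise them. Comparing each mutant with wild-type rescue within each assay, I'll read a nuclear excess as possible inheritance, a 24 h excess alone as needing prolonged arrest, and a 2 h excess with normal nuclei as probably accelerated mitotic deprotection.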